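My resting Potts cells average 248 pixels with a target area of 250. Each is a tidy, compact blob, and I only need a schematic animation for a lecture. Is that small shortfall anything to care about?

No, that's normal, and a shortfall of 0.8% will be invisible in your animation.

Potts cells usually sit slightly below their target area because their boundary costs energy. Shrinking a little saves some of that cost, while the area constraint pushes back, and the two balance just under the target. Tidy, compact blobs averaging 248 pixels are what a healthy simulation looks like, so keep your settings and record the movie.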